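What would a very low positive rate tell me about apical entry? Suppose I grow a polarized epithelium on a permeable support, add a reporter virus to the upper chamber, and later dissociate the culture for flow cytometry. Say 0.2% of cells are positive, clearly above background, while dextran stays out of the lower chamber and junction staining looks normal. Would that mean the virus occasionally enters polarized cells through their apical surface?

It would show that a sealed culture contains a few positive cells. To say that they belong to the sheet, you need their positions, which dissociation destroys.

In primary tonsil cultures exposed apically to B cells carrying Epstein-Barr virus, rare positives can rest on top of the monolayer despite good barrier tests. Flow cytometry counts them with the sheet, and so does scoring the uppermost layer under a microscope. In other systems, treat this as a risk to check on intact inserts.

Label nuclei and ZO-1, adding CD45 to exclude donor B cells if you used any. Take confocal stacks that start at the support and finish above the tallest cell. Mark the monolayer with the reporter switched off, then switch it on and view each positive in XZ and YZ. A cell sharing the junctional belt of its neighbors is integrated. One above the belt, with monolayer cells under it, is overlying. Calculate 100 × integrated positives ÷ all integrated cells, and list overlying and ambiguous cells separately.

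Don't discard the overlying group yet. In tonsil cultures those cells are probably unpolarized and may predate exposure, but airway epithelia push out cells infected with rhinovirus or measles virus while remaining sealed. To weigh these possibilities, image unexposed inserts, fix at earlier times and search apical washes for positives.

About as many overlying cells without exposure would fit a resident population, though rare expulsion would remain possible. Positives that are on top as soon as they appear favor an artifact, provided cells aren't leaving before the reporter shows. A progression from the sheet to the surface or wash favors real entry and later expulsion.

If your positives prove integrated, keep the 0.2%, describing it as excluding shed cells. If they are overlying, give them their own figure and use those three checks to decide whether they count as entry.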